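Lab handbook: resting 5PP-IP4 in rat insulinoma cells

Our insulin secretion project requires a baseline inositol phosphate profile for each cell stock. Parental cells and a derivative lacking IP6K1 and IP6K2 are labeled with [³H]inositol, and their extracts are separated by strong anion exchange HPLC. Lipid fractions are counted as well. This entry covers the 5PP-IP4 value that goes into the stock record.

A quick total of the peak overstates 5PP-IP4, because something else appears to co-elute. A wide window also understates its loss in the knockout by including an earlier peak that can rise.

1. Verify that the knockout has no detectable IP6K3, IP7 or IP8, because residual kinase would invalidate the control.
2. Label both stocks together for about five days and extract with cold 1 M perchloric acid, so their handling matches.
3. Run 5PP-IP4 and I(2,3,4,5,6)P5 standards, collect small fractions and integrate the peaks individually. This is essential because their opposite changes can cancel.
4. Normalize to lipid counts to correct for labeling, then divide knockout by parental at the 5PP-IP4 position to obtain R. Do this in at least three experiments.
5. Enter 1 − R as the IP6K-dependent share, which can be most of the peak in untreated cells. It is an underestimate if the contaminant increases.
6. List the remainder as unidentified, because retention time cannot establish its identity.

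The pattern is known from only one human line, so each rat stock needs its own R.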